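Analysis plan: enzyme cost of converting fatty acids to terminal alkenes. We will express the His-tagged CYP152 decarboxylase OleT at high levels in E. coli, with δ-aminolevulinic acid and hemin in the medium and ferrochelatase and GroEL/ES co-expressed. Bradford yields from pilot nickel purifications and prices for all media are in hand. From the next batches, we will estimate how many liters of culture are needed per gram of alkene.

Costing will use holoenzyme yield, because about half the protein may lack heme despite supplementation. Before purification, we will incubate clarified lysate for 16 hours with 0.02 mg hemin per mg total protein, then centrifuge. This should give roughly three-quarters occupancy and 1.5 times the holoenzyme, cutting culture requirements by about a third if activity follows. Occupancy will be calculated as moles of heme (pyridine hemochromagen) per mole of enzyme (Bradford). Equal activity per heme is unproven, so we will check alkene output against an untreated aliquot before fixing costs.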